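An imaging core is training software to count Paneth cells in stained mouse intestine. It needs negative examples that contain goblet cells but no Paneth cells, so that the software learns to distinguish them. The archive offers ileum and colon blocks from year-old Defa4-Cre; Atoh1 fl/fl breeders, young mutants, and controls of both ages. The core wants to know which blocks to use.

Start with how a section acquires its cells. Crypt stem cells continually replace the epithelium, and their descendants need Atoh1 to become Paneth, goblet or enteroendocrine cells. Deletion confined to committed Paneth cells would affect only that lineage.

However, constitutive Cre acts throughout life. If stem cells occasionally recombine, or recombined cells revert to stem cells, permanently mutant crypts could accumulate. With a mutant fraction f and a normal count N, each dependent lineage would average at most about N × (1 − f). Where the driver is silent, f stays zero.

This mechanism is untested, but it fits the limited evidence that aging mutants lose small intestinal secretory cells broadly while the colon is spared. Choosing by genotype could therefore supply images with hardly any goblet cells.

It follows that each age needs its own validation. Count lysozyme, MUC2 and chromogranin A cells per crypt-villus unit, and divide by age-matched control counts. Use colon to verify the latter two stains. Score DCLK1 separately, since ileal tuft cells can arise without Atoh1. Accept blocks, probably the young ones, in which only the Paneth ratio falls.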